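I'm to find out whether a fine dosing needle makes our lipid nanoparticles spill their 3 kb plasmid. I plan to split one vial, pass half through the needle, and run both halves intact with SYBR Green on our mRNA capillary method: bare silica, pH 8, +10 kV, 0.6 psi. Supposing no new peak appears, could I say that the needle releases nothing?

Batch variation isn't a concern, since both halves come from one vial.

But I'd be trusting a single coordinate, migration time, to distinguish two forms of the same material. Whenever forms coincide on the only axis measured, the signal gets credited to whichever was expected. I remember this from brain western blots, where secreted amyloid precursor protein and its full-length parent bind the same antibody and run almost together, so the band can be wrongly reported as all secreted.

For me, the shared label is the dye, which stains intact particles too, and the expected species is the particle. Spilled DNA could be counted as particles, and I might approve a damaging needle.

In fact, free plasmid does co-migrate with these particles under normal polarity and pressure, although free mRNA resolves. So the absence of a new peak wouldn't clear the needle. I'll rinse the capillary with dynamic neutral coating for one minute to suppress electroosmotic flow, then apply −10 kV with 0.6 psi forward pressure. That is known to bring free DNA out well ahead of the particles. I'll check that a plasmid spike enlarges the early peak proportionally, then compare that peak between the two halves against matrix-matched standards.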